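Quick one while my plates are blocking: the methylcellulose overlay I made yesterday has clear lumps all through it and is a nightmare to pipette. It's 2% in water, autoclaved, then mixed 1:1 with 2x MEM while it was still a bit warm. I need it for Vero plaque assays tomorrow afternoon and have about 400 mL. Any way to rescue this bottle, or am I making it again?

You can very likely rescue it. Methylcellulose dissolves in the cold, and clear lumps are usually just incompletely hydrated gel.

- Add a sterile stir bar, chill the bottle on ice for 30 to 60 minutes, then stir slowly at 4°C overnight. A roller also works.
- Don't heat or re-autoclave it, which would gel the methylcellulose and damage the MEM.
- Tomorrow, let any stragglers settle and pour off the smooth portion. Warm it just before use and dispense with a wide-bore pipette or syringe.

If it's still lumpy throughout in the morning, a new batch won't hydrate in time, so borrow some or use 0.5% final agarose in MEM. Next time, stir the 2% stock cold until smooth before adding the medium.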